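Evidence of a source can outlive the source. When red-labelled muscle precursors are killed in zebrafish larvae, wounded fibres can briefly turn red, probably by absorbing protein from the dead cells. Counting these fibres exaggerates repair by surviving precursors.

Likewise, in cultured mouse inner ear, cisplatin can destroy a sensory cell's body while leaving its stainable hair bundle standing, so bundle counts modestly overstate survival. Both counts mistake leftovers for something recent.

**Worked case**

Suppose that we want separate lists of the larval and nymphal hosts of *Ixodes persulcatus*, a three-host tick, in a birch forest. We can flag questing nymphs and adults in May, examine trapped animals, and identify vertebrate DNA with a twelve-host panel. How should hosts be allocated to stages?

Host DNA is also a leftover, and may be older than it seems. Like the orphaned bundle, a first meal's trace could enter the wrong tally, making the two lists falsely alike. Unlike a fibre, however, an extracted tick can't be observed repeatedly.

In the related *I. ricinus*, larval host DNA can persist into adulthood, alone or beside the nymphal host's. Findings differ between laboratories, so treat this as a suspicion, and test adults reared on two different bloods for the earlier one. Build the larval list from questing nymphs, which have fed once, and the nymphal list from nymphs attached to animals. Enter adult detections, single or double, in a third column with the stage unresolved.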